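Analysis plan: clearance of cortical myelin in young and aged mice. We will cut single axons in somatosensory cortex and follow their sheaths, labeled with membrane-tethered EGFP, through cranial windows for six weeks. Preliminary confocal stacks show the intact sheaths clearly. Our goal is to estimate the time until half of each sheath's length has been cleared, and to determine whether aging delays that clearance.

Clearance times depend on correct lengths, so all sessions, including baseline, will use two-photon excitation at 920 nm. A sheath without its axon can become bright pieces joined by dim membrane that confocal imaging misses. Subtracting those stretches would probably make clearance appear early, and an age difference in thinning could pass for a difference in removal.

Power, averaging, and threshold will be set on pilot sheaths that have already lost their axons. We will inspect apparent gaps in single slices at raised contrast and count dim connections as sheath. Only shortened ends and signal-free gaps longer than about 1.5 µm, a working convention, will be subtracted.

Percent remaining is 100 × current length / baseline length. We will compare ages by the time taken to reach 50%, treating sheaths that never reach it as censored.

Evidence for the confocal bias is only qualitative, so we will image some healthy and degenerating sheaths in both modes in one session to estimate it. Two-photon imaging may also miss membrane, so our times will describe the loss of detectable sheath.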